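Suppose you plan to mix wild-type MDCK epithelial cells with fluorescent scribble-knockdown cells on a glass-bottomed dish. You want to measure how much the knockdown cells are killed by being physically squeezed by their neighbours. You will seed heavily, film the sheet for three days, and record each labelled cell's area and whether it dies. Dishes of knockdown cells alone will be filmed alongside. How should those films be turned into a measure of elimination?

Begin with how a death enters the data. Neighbours press on a cell, its area shrinks, and its chance of dying rises. Deaths in a mixed sheet therefore combine background death with the extra death that wild-type neighbours cause.

For each culture, calculate death rate as labelled deaths divided by labelled cell-hours observed. Subtract the rate in knockdown-only dishes seeded at the same total density, and the remainder estimates competitive killing. Group observations by cell area to see how death relates to compaction.

Heavy seeding can undermine a similar comparison in differentiating mouse embryonic stem cells, where crowding weakens the removal of Bmpr1a−/− cells mixed equally with wild type. Laboratories differ on that result, so people using that assay should start sparsely and test several densities against matched monocultures.

Here, however, squeezing is the very process being measured. Sparse seeding would reduce the compaction on which the extra deaths depend. Seed heavily as planned, and report the excess death rate alongside cell area.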